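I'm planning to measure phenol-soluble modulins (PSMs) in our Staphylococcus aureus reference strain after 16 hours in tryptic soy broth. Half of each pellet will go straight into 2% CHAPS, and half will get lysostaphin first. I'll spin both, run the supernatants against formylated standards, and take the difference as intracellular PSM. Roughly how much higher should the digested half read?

Your subtraction assumes that the liquid you keep contains everything you released. But tidying a sample can remove analyte along with the nuisance. Rinsing salt from a soil's mineral fraction, for example, also carries off some of the carbon that was to be measured.

Your nuisance is debris, and PSMs may leave with it by sticking to released proteins or lipids, though nobody has established that. The direction comes from experience with this extraction: expect the digested half to read lower. Your intracellular figure would then be negative, and would say nothing about what the cells contain. I can't give you a size, as the evidence rests on a single strain.

Drop the subtraction, because a cleared lysate isn't the whole cell-associated pool. Keep the intact-cell wash, with 10 minutes of vortexing and a 5-minute spin at about 20,000g, and call it extractable surface PSM. If you need the lysate anyway, run both halves with and without a known peptide spike added before spinning, and re-extract the debris with 6 M guanidine hydrochloride to look for the missing material.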